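A hasty reader expects slow brain waves to flip polarity nearer the surface in a young rat's smaller brain. In sensory cortex under anaesthesia, they flip much deeper at two weeks than in adults, because middle-layer currents are immature and a deep source dominates. Adult landmarks misplace the electrode.

Likewise, software trained to trace vessels in eye and chick membrane photographs can turn one wide vessel in fluorescent skin images into a mesh, possibly because its width and texture are unfamiliar. Both tools impose the features of their original subjects on new ones.

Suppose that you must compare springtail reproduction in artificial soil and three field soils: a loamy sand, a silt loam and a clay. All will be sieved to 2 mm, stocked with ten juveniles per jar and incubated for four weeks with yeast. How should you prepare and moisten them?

The customary answer, 40–60% of maximum water holding capacity, is also an inherited rule.

| Rule | Built on | What differs |
|---|---|---|
| Reversal depth | Adults | Dominant currents |
| Vessel tracing | Eye and membrane images | Possibly width and texture |
| Moisture percentage | Artificial soil | Pore sizes |

Fine pores withhold water, so the rule will probably overstate its availability, especially in the clay. Springtails might then rank the soils by dryness.

Give every soil the same suction instead:

- Measure retention curves in triplicate, from pF 0 to at least 2.5.
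- Find the artificial soil's suction at 55% of capacity, about pF 1.6 (−40 hPa).
- Wet each field soil to that suction, accepting 65–80% of capacity.
- Check that springtails breed well in undosed jars, since the target comes from earthworm testing.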